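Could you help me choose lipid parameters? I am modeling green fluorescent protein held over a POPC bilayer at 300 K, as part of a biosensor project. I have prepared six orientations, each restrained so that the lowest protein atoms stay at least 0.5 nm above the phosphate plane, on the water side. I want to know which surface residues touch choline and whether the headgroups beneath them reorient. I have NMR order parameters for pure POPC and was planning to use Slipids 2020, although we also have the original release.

Simulated contacts are only as reliable as the lipid segments that make them, so the choice depends on what your protein can reach. The 2020 release causes concern for solutes near the esters. It gains better headgroup and glycerol order at the cost of worse sn-1 order and the loss of the depth offset between the esters, all with a normal area per lipid. Work at that depth calls for upper-chain and ester checks, which favor the original.

Your restraints keep the whole protein outside the phosphate plane, well away from the esters, and both of your questions concern headgroups. Go ahead with the 2020 release as planned.

1. Equilibrate a protein-free bilayer at 300 K. Use Verlet lists, particle-mesh Ewald and dispersion corrections, and set both cutoffs to 1.4 nm.

2. For each headgroup and glycerol hydrogen, compute S = ⟨3cos²θ − 1⟩/2, where θ is the angle between the C–H bond and the membrane normal. Average the absolute differences from your NMR values over that region. Expect some error to remain even with this release.

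3. Make the routine comparisons of area per lipid and thickness with experiment at your temperature. Include both the head-to-head distance and the Luzzati thickness, which is measured between the two planes where water has half its bulk density.

4. Add the protein and run your six orientations with the same settings. Confirm that the restraints hold the intended height.

5. Count choline contacts for each residue with one consistent distance cutoff. Compare the tilt of the phosphorus-to-nitrogen vector beneath the protein with that in the bare bilayer, using block averages for the uncertainties.

In your methods, say that you selected the release for its headgroup order, and mention that its weaker sn-1 description concerns a region the protein never touches. You do not need a second set of runs with the original.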